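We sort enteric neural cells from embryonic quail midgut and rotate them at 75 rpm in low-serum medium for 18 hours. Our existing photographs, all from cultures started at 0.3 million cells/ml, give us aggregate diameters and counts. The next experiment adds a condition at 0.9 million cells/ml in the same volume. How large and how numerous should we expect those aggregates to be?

Start with where the cells go. A volume V at density C holds CV cells, and a fraction f joins aggregates. Division is negligible. With p cells per unit aggregate volume, N spheres of diameter d satisfy

fCV = N × p × (π/6) × mean(d³).

For equal volumes and packing, dividing one condition by the other gives

N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³).

The answer therefore turns on diameter. More collisions suggest bigger aggregates, while growth limited by a poorly adhesive crest-cell shell suggests a fixed size and three times the count. Both overestimate size here. Diameter is roughly steady from 0.17 to 0.5 million cells/ml but falls at higher densities. Perhaps many clusters start together, exhaust the free cells and then fuse poorly, although that explanation is untested.

Expect smaller aggregates and more than triple the number. If diameter fell by 20% with equal incorporation, the ratio would be 3/0.8³, or about six. That fall is only illustrative, and the evidence is limited, so measure diameters in a pilot at both densities and check the prediction by tiling whole samples.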